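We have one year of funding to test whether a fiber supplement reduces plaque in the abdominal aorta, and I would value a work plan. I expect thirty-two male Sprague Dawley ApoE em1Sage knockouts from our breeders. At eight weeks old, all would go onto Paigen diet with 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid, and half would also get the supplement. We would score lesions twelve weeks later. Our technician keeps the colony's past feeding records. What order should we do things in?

Settle the diet before assigning those thirty-two rats. In young males of your line, that formula causes sudden death within about two weeks, and you could lose both arms with no plaque comparison to show for it. The result is not the same in every lab, so confirm survival in your colony as follows.

1. Decide how much disease you need. Normal diet, providing 10% of calories from fat without cholesterol or cholic acid, avoids these deaths and can be used with no pilot. It yields high blood lipids and mild aortic root lesions by six months of age, but no obvious plaque along the aorta. If the abdominal endpoint is essential, continue below.

2. Ask your technician for records matching this line, sex, age, recipe and twelve-week duration. If they show good survival, go to step 6. If they show diet-related deaths, go to step 5.

3. Without such records, give three or four eight-week-old knockout males the diet for at least four weeks, and keep matched knockouts on normal diet. Leave out the supplement, since your untreated arm must survive without it. Have someone examine breathing and activity twice daily under approved humane endpoints, and tell them that deaths can occur without earlier signs.

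4. If a rat dies or is distressed, stop the diet for all of them. Euthanize those that reach endpoints and send casualties for necropsy straight away.

5. If the recipe fails, either settle for root lesions on normal diet or try a milder feed. Start with a 15% fat Paigen diet or a Western diet free of cholic acid. The trigger could be the fat, the cholesterol or the cholic acid, so put either substitute through the same check.

6. When a diet passes, randomize the main cohort and include knockouts on normal diet as controls. Start the supplement comparison, and keep monitoring through all twelve weeks for rarer or later deaths.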